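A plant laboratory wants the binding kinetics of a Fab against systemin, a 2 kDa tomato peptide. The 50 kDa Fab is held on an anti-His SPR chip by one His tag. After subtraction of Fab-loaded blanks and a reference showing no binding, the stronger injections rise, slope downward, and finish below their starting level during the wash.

**Why didn't the blanks straighten these curves?**
Systemin binding apparently releases extra Fab, and blanks lack systemin. A 1% loss cancels roughly a quarter of the maximum signal.

**What should replace global 1:1 fitting?**
Fit association, stopping before the downturn, to R = Req × (1 − exp(−kobs × t)). The slope of kobs against molar concentration is ka. Separately fit dissociation to R = A × exp(−kd × t) + offset.

**Why allow a negative offset?**
Lost Fab lowers the baseline, so forcing zero should overestimate kd. The correction is unvalidated, so check that estimates survive shifted windows.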